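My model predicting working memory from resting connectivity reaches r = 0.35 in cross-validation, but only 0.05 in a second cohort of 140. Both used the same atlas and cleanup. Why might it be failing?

My best bet is that 0.35 is optimistic, through leakage or a small training sample. Check these in order:

- Information may have leaked across folds. Feature selection, scaling, confound regression and tuning must all use training folds only, with relatives and repeat scans kept together. Rerun with nested cross-validation, then with shuffled scores, which should give r near or below zero.
- The estimate may be lucky, especially with under a few hundred people or after trying several models. Repeat across 100 random splits, and favor a simple model such as ridge regression.
- The model may have learned motion, age or site. See how well those alone predict working memory, and whether your prediction survives adjusting for them. If you scrubbed, include the proportion of frames retained, since connectivity can track data loss even when it doesn't track mean motion.
- The cohorts may differ in memory test, score range, age or scan length. Compare these, and check that region order and feature scaling match.

Do the nested, confound-adjusted rerun first. If performance collapses, the original estimate was the problem. If it holds, cross-validate within the second cohort, where success suggests a cohort mismatch, although failure with 140 people says little.

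Your external result has a 95% interval of roughly -0.12 to 0.21, so a modest true effect remains possible. If nothing turns up, report both results and train on a larger dataset, such as the Human Connectome Project. Avoid tuning on the second cohort, or you lose your independent test.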